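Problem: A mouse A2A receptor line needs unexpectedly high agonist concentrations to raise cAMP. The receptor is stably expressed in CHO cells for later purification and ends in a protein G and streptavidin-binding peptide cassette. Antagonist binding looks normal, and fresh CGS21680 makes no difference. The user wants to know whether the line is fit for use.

The usual response is to trust the binding and raise the dose, but antagonist binding does not test coupling. On human A2A, this C-terminal cassette weakens agonist potency roughly twentyfold without altering antagonist affinity. Move it to the N-terminus, short as that is, and restore the native stop codon. Run full cAMP curves for both placements against untagged receptor at similar Bmax. Keep a construct whose tagged-to-untagged EC50 ratio is near one, with a comparable maximum. This comparison matters because the evidence covers only the human receptor in HEK293 cells.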